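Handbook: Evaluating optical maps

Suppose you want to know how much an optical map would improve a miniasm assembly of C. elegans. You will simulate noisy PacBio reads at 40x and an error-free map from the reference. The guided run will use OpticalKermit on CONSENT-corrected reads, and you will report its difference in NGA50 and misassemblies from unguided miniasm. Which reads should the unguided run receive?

Most people would reach for the same CONSENT file, and here they would be right.

1. Confirm what is being compared. Reusing that file does serious harm when it goes into Canu with Canu's correction turned off, which cuts NGA50 more than tenfold on simulated worm reads. Your question is only what a map adds to miniasm.
2. Correct the reads once and give both runs that file. If one began from raw reads, the effect of correction would be mixed up with the effect of the map.
3. Hold the shared overlap and assembly settings constant, so that map guidance is the only difference.
4. Score both assemblies against the same reference with the same QUAST options, so that the figures are comparable. With a perfect simulated map, expect NGA50 to rise by somewhere between a few percent and a third, with no extra misassemblies.
5. Report the map's percentage contribution as 100 × (guided NGA50 − unguided NGA50) / unguided NGA50, together with both misassembly counts.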